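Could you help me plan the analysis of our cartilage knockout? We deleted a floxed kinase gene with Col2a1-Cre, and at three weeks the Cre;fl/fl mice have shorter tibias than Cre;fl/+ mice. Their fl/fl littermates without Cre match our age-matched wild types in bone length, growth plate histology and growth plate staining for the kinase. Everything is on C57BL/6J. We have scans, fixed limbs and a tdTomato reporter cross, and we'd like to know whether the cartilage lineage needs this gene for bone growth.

Your comparison of Cre;fl/fl with Cre;fl/+ is the right one to use. It misleads when the loxP insertions impair the gene by themselves, because homozygotes then have a body-wide defect that can pass for a local one. Your homozygotes without Cre have normal protein and anatomy in the same tissue, at the same age and on the same background. That explanation is excluded, so you can proceed with the material you have.

1. Code the scans and slides so that the person measuring them cannot see the genotype. Use the same landmarks for every tibia.

2. Make tibial length the main outcome. Estimate the difference between Cre;fl/fl and Cre;fl/+ with a confidence interval, allowing for sex and litter. Both groups carry the driver, so this accounts for effects of Cre itself. Average the left and right bones, since the mouse is the experimental unit.

3. Measure the heights of the proliferative and hypertrophic zones in matched section planes. This shows which part of the growth plate is disturbed. Again, reduce the sections to one value per zone for each animal.

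4. Stain mutant and control growth plates for the kinase in the same run to confirm its loss. Note any patches that escaped deletion, since they can make the phenotype milder.

5. Examine tdTomato throughout the limb and in other organs relevant to growth. Col2a1-Cre can also label perichondrial cells and cells that become osteoblasts, so let the reporter determine how narrowly you word the claim.

If the shortening holds up and the protein is lost where expected, conclude that normal bone growth requires the gene in the Col2a1-Cre lineage. You can attribute the difference to the deletion. Include your existing Cre-negative data in the figure so that readers can see why.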